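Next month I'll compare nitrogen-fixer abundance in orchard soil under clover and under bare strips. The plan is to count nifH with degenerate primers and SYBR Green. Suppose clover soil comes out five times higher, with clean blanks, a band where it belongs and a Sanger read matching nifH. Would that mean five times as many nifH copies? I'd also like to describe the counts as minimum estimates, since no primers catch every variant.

I could say that nifH is present. The numbers need more support, because SYBR responds to any double-stranded product. Other sequences of similar length would sit in the same band, and individually rare ones would vanish beneath the main Sanger trace.

For assA in fuel-contaminated groundwater, pooled primers can pass both checks while most clusters from the reamplified product cannot be confirmed as target. That may not carry over to nifH in soil, so I'll treat it as a risk and inspect my own product. Missed variants would lower my count and stray products would raise it, which means I can't assume I have a minimum.

I'll save the original reactions from one high-count clover sample and one bare-strip sample. The bare strip gives me a baseline, but it can have its own nitrogen fixers, so it won't serve as a specificity control. I'll clone both products with no further PCR and Sanger-sequence about 20 clones from each.

Next I'll search every insert against a general database, as DNA and as protein. I need to read what each hit is annotated as, because an excellent score could belong to a different gene. For each sample, I'll work out the shares that are nifH, clearly unrelated and unmatched.

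If amplicon data become available first, I can total the reads in each category, bearing in mind that reamplification can shift proportions, and confirm by cloning. Simply counting clusters would give a rare by-product the same weight as my commonest variant.

If both products are mostly nifH with no extra bands, large inflation is unlikely and I'll keep the counts and their comparison. If many clones are unrelated, the counts are probably inflated, and I'll try redesigned primers, checking specificity and coverage again. Until the products prove mostly target, I'll write "apparent nifH copies, which may be inflated" and leave out "minimum".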